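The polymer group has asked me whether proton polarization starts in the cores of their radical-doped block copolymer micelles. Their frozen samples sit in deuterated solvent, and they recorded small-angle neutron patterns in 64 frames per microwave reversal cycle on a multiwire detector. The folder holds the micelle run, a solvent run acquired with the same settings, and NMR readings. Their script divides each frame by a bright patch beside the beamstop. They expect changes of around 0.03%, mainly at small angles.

My first edit will be to remove that division. The patch looks like a transmission monitor, but wire detectors can have a response that oscillates with the frame sequence, at a level approaching a part in a thousand. Dividing by it would stamp that oscillation onto every Q.

Removing each run's time average will still leave a problem. Modulation from the bright patch can travel along its wires into the small angles where the micelle cores scatter, and longer counting will not reduce it.

The solvent run is therefore the key file. Once I have confirmed matching trigger, framing, microwaves, geometry and beamstop, and comparable statistics, I will scale both runs alike and compute:

D(Q,k) = [I(Q,k) − ⟨I(Q)⟩]micelles − [I(Q,k) − ⟨I(Q)⟩]solvent.

Here k is the frame and the brackets mean the cycle average. To reduce noise, I will project D onto both cos(2πk/64) and sin(2πk/64), since the detector and micelles need not share a phase.

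The effect's size is known from just one detector, so I will also compare rows through the patch with strips avoiding it. Isotropic micelles should look the same in both.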